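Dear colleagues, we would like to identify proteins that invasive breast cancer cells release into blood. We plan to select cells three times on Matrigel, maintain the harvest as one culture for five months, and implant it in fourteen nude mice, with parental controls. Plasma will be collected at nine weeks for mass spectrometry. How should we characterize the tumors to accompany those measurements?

Thanks for writing early. Your samples will come from whatever grows best out of a mixed starting population, and vigorous growth is no guarantee of the desired trait. With yeast editing plasmids that repeat the GAL1 promoter, for instance, the largest colonies are often failures, probably because cells that delete the editing machinery outpace the rest.

A healthy tumor could mislead you as a large colony does. If ordinary cells left in your culture overgrow the invaders, you would catalog the wrong cells' proteins and miss your candidates.

We therefore suggest characterizing ancestry first. A culture can test as invasive month after month while its parental-like fraction goes on to form almost all the tumor tissue. Send us both lines so we can seek a DNA-content or copy-number marker. Then send an aliquot of the injected batch and unfixed tissue from every lesion. We will compare the selected cells' share in each, excluding mouse stroma, so that you can relate each plasma profile to the populations that mouse actually carried.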